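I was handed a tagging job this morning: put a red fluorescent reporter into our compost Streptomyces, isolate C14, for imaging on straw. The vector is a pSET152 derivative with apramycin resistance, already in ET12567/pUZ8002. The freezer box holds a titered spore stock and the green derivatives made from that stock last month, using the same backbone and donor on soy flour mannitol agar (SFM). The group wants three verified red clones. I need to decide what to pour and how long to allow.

I will pour SFM with 10 mM MgCl₂ and repeat last month's procedure.

The choice of agar is a worry when a Streptomyces has never been conjugated. Such a strain may grow happily on SFM and still give no exconjugants on it, which would justify casein starch plates in parallel and S17-1 as a second donor. But the green derivatives came from these very spores, with this backbone, donor and medium. Transfer works under those conditions, and changing the reporter gives me no reason to expect otherwise. For three clones, a comparison would only add work.

My steps are these:

1. I grow the donor under selection and wash it, so that carried-over antibiotics do not harm the recipient.

2. I give the spores ten minutes at 50 °C, followed by two hours in broth at 37 °C.

3. I combine about 10⁸ spores with 10⁷–10⁸ donor cells and spread them. Colony number matters more to me than frequency, so I have no reason to skimp on spores. One extra mating gets donor lacking the reporter plasmid and should produce nothing resistant.

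4. I leave the plates at 30 °C for 14–20 hours, then overlay with nalidixic acid and apramycin at the levels already used for C14.

5. I hold them for at least ten days and streak about six candidates onto selective agar with no added magnesium or calcium. A glossy one can come along, since the salt may temporarily suppress sporulation.

6. I amplify both integration junctions and check that the unoccupied attachment site is gone.

7. I image the clones beside untagged C14 at identical settings to allow for autofluorescence, then freeze three.

I will tell the group to expect about three weeks, and start the donor culture tonight.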